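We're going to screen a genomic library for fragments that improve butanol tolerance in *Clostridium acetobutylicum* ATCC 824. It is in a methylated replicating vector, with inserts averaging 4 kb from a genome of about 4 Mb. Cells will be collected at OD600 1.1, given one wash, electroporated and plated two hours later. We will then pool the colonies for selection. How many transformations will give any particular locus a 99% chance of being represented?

A pooled library arises as individual cells take up plasmids and form colonies, each sampling about 4 kb of 4 Mb, or 0.001 of the genome. With random sampling, N colonies miss a locus with probability 0.999^N. Setting this to 0.01 gives N ≈ 4,600.

The number of pulses is then 4,600 ÷ (E × µg per pulse), where E = colonies ÷ (µg of DNA × fraction plated). Simply repeating your planned transformation could take many pulses if E is low.

For a single methylated replicating plasmid in this strain, E can rise some 3,000-fold with a different preparation. Collect cells at OD600 0.2–0.25, wash them twice in ice-cold anaerobic sucrose-phosphate buffer, add DMSO to 10% (w/v) and allow at least four hours of recovery. Keep these changes together, because their separate contributions are unknown.

The improvement is inconsistent across labs and isn't established for libraries, so test both preparations on aliquots of the library itself. Take up the new one if it is clearly ahead on two batches, and otherwise stay with yours. Put the chosen method's E into the formula to set the number of pulses.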